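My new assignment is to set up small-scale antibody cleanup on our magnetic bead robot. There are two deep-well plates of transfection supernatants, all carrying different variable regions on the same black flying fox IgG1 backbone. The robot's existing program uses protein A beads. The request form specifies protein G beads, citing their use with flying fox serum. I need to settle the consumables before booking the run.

Beads grip the same part of the Fc as column resin does, so the question is what this backbone binds. The form's evidence concerns the whole IgG population in serum, which may behave differently from one cloned subclass. Recombinant black flying fox IgG1 purifies with either ligand, despite that serum preference. I will therefore begin with our protein A beads.

First I will confirm that every plasmid really encodes IgG1. Any different Fc gets aligned against human IgG1, and mostly conserved contacts at the CH2–CH3 junction would earn that ligand a trial too.

I cannot assume equal capacity or identical behaviour on beads, so I will pilot a few wells with beads in excess. I will keep the depleted supernatant, wash at pH 7.4, elute at pH 3.0 and neutralise immediately. Then I will compare heavy chain in the input, depleted supernatant and eluate, since leftover free light chain says little about capture. Only substantial uncaptured intact antibody would justify changing to protein G, with its typically harsher elution.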